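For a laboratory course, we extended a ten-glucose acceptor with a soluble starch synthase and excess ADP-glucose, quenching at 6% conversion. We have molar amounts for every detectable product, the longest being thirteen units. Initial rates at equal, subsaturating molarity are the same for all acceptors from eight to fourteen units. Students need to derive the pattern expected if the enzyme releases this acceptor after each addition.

Use the ordinary Poisson distribution. It misleads when products cross a jump in reactivity, as happens near eight glucoses with barley granule-bound starch synthase. Here the measured rates are equal across every length involved.

Each released chain therefore has the same chance of being extended next. Independent additions give P(j) = exp(−m)m^j/j!, where j counts added glucoses and m is their mean. Since P(0) = 0.94, m is about 0.062. The multiply extended share of products is [1 − P(0) − P(1)]/0.06, or about 3%. Agreement within error supports distributive extension of this acceptor.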